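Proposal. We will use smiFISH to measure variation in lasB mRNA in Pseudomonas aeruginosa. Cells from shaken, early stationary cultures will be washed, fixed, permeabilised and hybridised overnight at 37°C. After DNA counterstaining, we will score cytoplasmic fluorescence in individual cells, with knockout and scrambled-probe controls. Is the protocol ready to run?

Review. Abundance is being inferred from binding, which reads low whenever something covers the recognition site. The membrane protein mouse TMC1, for example, labels weakly at the cell surface, probably because its reactive groups are tucked away. This very transcript suffers from masking in biofilm matrix, where extracellular DNA fibres shield it and partial DNase I digestion is needed to reveal it.

That problem requires the RNA to be complexed with DNA outside the cell. Yours is in the cytoplasm of washed, individual cells, where there are no matrix fibres to bind it, and permeabilisation already provides the probes' way in. No DNase step is called for. Go ahead with the hybridisation and the two controls as proposed.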